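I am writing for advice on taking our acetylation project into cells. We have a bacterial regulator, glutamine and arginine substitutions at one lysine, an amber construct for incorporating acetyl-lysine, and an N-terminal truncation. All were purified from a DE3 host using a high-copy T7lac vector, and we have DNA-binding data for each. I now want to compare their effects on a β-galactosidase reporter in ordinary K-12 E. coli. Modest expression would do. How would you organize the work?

Begin with the plasmids you already own. Recloning the set looks necessary because your host has no T7 polymerase, but a high-copy T7lac vector can give IPTG-dependent expression there, exceeding the native amount of a scarce regulator. A pilot could spare you about a week.

1. Transform the constructs into a reporter strain lacking both the regulator gene and functional native lacZ, which IPTG would otherwise induce. Supply the amber construct with its usual suppression system and acetyl-lysine.
2. Grow each at 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM for the upper range. The close spacing matters because low-micromolar doses may be all you need. Expect that uninduced cells may contain protein.
3. Harvest at OD600 0.6 and immunoblot every variant, normalizing to total protein. To judge native abundance, include the parent strain and use a regulator-specific antibody, or give the chromosomal and plasmid copies the same tag.
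4. Select a separate dose for each construct so that protein levels match. The amber version may need far more IPTG than wild type. An early amber codon or your truncation may yield nothing detectable, despite successful purification. Where matching fails, compare only variants of similar abundance.
5. Measure β-galactosidase at the selected doses, with an empty-vector culture at each to reveal any effect of IPTG itself.
6. Check the glutamine and arginine variants against the acetyl-lysine and wild-type proteins before treating them as mimics. Their behavior in binding assays may not carry over to cells.

Experience with this approach is slim, so rely on your blot for doses, and remember that it cannot show whether all cells express equally. Switch to a host-recognized promoter if the vector gives undetectable or unresponsive expression. Should you later need a true off state, or native levels or less, use a tightly regulated low-copy or chromosomal construct.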